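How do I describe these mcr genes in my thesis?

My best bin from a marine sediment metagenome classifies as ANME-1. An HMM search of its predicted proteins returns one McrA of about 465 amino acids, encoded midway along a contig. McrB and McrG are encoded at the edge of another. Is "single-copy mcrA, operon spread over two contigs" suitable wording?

Best answer: Not yet. Yours could be a truncated second copy, with the operon's own mcrA reduced to an uncalled scrap that protein searches cannot see. Translate the DNA from mcrG to the contig edge in six frames and compare it with full-length ANME-1 McrA. Also check whether XerC/XerD-type integrases bracket your annotated gene. Finding both, with the sequences covering shared reference positions, suggests an assembly-broken operon plus a separate short copy. Too little searchable DNA leaves the count open. Only a few MAGs support this pattern, so verify it with PCR or long reads.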